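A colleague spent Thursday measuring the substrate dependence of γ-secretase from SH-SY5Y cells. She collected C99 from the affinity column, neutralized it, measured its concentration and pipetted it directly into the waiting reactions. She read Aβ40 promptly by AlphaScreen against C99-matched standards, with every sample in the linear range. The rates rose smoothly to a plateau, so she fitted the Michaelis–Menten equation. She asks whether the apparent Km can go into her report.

Yes, her analysis is appropriate. Such curves become suspect when the C99 has been frozen, particularly beyond a week at −80°C. Apparent aggregation can then distort the bead signal at low substrate despite good standards and a healthy plateau. Her substrate went directly from purification into the reactions, so storage played no part and gives no reason to repeat the work. She should keep her fit to v = Vmax[S]/(Km + [S]) and report the apparent Km for Aβ40 with its confidence interval.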